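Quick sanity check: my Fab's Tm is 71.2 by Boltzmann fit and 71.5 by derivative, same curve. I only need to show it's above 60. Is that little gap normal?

Yes, that's completely normal. A 0.3 °C gap is about what you might see between replicate wells, and both values put your Fab more than 11 degrees above your threshold, so the conclusion is the same either way.

The two methods define the midpoint slightly differently. The Boltzmann fit finds the halfway point of a symmetrical sigmoid, while the derivative finds where the measured curve is steepest. Real transitions are a little asymmetric and have sloping baselines, so the two rarely coincide exactly. Changing the fitting window or the smoothing can also move either by a few tenths, and there's no need to adjust anything to make them agree.

For writing it up, I'd do the following:

- Pick one method and use it for every sample you compare. I'd take the derivative because it depends less on the fitting window, but use Boltzmann if that's what your protocol or earlier data used.
- Round sensibly. From a single curve, "about 71 °C" is a fair description, and the decimal adds nothing to your claim.
- State the buffer, pH, protein concentration, heating rate and any dye, since these can move the value more than the analysis method does.
- Call it an apparent Tm, because Fabs usually unfold irreversibly.
- Count this as one measurement. The two numbers come from the same curve, so their difference isn't an error estimate. If a paper or formal specification calls for replicates, run three and report the mean and standard deviation.

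A single transition around 71 °C is also quite typical of a well-folded Fab, whose domains often melt together. For an internal check, one clean curve with this much margin is enough, and you could simply write, "The Fab had an apparent Tm of approximately 71 °C, exceeding the 60 °C criterion."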